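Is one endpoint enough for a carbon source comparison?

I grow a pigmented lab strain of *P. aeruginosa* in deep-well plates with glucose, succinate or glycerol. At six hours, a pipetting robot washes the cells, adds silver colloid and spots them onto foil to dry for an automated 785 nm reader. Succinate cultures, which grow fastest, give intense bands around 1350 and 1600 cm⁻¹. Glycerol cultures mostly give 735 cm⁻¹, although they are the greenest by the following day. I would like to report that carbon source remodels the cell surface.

The cultures grow at different rates, so your single endpoint probably catches them in different phases. That matters because drying with silver apparently lets the cell contents out. Your succinate bands may be pyocyanin that was inside the cells at harvest, beyond the reach of the robot's washes. This signal can peak in late exponential phase and be negligible by the time the medium is strongly coloured. Neither tomorrow's colour nor the washing justifies a claim about the surface.

Set up the next plates as follows.

1. Seed all wells at OD 0.15 and obtain a growth curve for each carbon source. Take early exponential, late exponential and stationary samples. Times of 3, 6 and 24 hours are only a starting guess, especially for glycerol.
2. Equalise samples to OD 0.3 and verify with colony counts. Unequal loading can alter which molecules occupy the silver, so dividing by total intensity is no substitute.
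3. Program three water washes of the cells from 1 mL, followed by 80 µL of colloid. Dispense 10 µL spots and give them all the same drying time, within 90 to 180 minutes.
4. Have the reader average many locations on each ring, or use a beam about 60 µm across.
5. Include pyocyanin and nucleobase reference spots. Match full spectra, using 1350, 1560 and 1600 cm⁻¹ as pigment guides and 663, 735 and 799 cm⁻¹ as nucleobase guides.
6. Reserve positions for plain colloid, each sterile medium, filtered final washes and supernatants from undried cell and colloid mixtures. Signals unique to dried cells favour release during drying.
7. Do three replicates on each of three days, then compare media at a matched phase that gives repeatable spectra.

If the contrast disappears, harvest stage was the likely explanation. If it persists and matches pyocyanin, report a difference in pigment signal from dried cells. The release mechanism is still an inference, and the timing needs establishing in each medium.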